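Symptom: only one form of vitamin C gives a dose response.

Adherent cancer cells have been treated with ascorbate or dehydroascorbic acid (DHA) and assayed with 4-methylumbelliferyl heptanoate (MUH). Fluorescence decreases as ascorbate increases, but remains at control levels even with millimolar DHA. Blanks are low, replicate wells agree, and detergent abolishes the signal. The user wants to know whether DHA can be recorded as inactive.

Most people first rerun the plate with fresh DHA, or verify the ascorbate response with another assay. Neither tests whether MUH can detect what DHA does. MUH reflects total esterase activity, which represents cell number only if each cell's activity is unchanged. With DHA, a nearly normal signal can accompany up to roughly 50% less cell protein, even when the assays agree about ascorbate.

The remedy is to add a sulforhodamine B (SRB) protein measurement to the very wells used for MUH.

1. Seed at a density that keeps controls in the linear range of both assays. Prepare one plate for 24 hours and another for 48 hours, when an effect may be clearer.
2. Reserve parallel wells for counting, preferably by repeated imaging that begins before dosing.
3. At each endpoint, wash with PBS. Incubate with 100 µg/mL MUH in serum-free, phenol-red-free medium at 37 °C for no more than an hour. Excite at 355 nm and read at 460 nm.
4. Without delay, give two cold PBS washes and fix for 30 minutes in 10% trichloroacetic acid at 4 °C. Give four water rinses and let the plate dry.
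5. Stain for 10–30 minutes using 0.4% SRB in 1% acetic acid. Remove unbound dye with 1% acetic acid and dry again.
6. Release the dye with 10 mM Tris base. Subtract absorbance at 620 nm from that at 520 nm.
7. Convert each readout using 100 × (treated − blank) / (untreated − blank), and present both at all doses.

When SRB and counts decrease despite steady MUH, record DHA as active. Use a dead-cell stain before attributing the shortfall to death, since growth may simply have slowed. If you cannot repeat the work, record that MUH showed no change but may miss DHA's effect.

This discrepancy is known from only a few glioblastoma lines. If MUH matches counts for your cells, compound and doses, it can be used alone.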